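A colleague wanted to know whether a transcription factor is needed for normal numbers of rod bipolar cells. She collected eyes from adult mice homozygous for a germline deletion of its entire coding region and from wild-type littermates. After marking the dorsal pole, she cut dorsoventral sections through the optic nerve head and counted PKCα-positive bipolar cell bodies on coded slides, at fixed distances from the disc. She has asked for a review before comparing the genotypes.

Her sampling is appropriate. Section plane can distort a knockout count when deletion varies across the retina. That happens with Rx-cre, which can recombine fully in nasal tissue and leave intact cells elsewhere, diluting the loss seen in dorsoventral sections. These mice, however, inherited the deletion from both parents. Every retinal cell lacks the gene, so any consistently matched plane will serve, and she should continue with the slides she has.

The remaining work is routine.

1. She should retain sections at or near the nerve head and exclude torn or obliquely cut ones while the slides are still coded.
2. She should check that section thickness, imaging settings and field positions match between animals. Cell density varies with position even in normal retina.
3. She should apply one counting rule throughout, scoring PKCα-positive cell bodies with a visible nucleus in the outer part of the inner nuclear layer. This excludes the amacrine cells that also carry the marker.
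4. She should divide each count by the length of retina sampled and average across sections to obtain one value per mouse.
5. After decoding, she should calculate fractional loss as 1 − (mutant mean ÷ control mean) and give a confidence interval based on the number of animals.
6. If there is a deficit, she should confirm it with an independent rod bipolar marker on adjacent sections, because reduced PKCα expression could resemble missing cells.

The result should be described as a density. A claim about total cells per retina would also need to account for retinal size.

Any rod bipolar cells present in the mutants developed and survived without the gene. A partial reduction can therefore be reported as a partial requirement, and the comparison can go ahead as she intended.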